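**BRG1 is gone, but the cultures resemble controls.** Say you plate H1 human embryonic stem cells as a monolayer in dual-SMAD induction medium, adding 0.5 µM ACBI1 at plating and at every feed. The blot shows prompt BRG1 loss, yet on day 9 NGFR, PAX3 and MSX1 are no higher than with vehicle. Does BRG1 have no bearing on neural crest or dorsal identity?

This schedule gives a false negative. The fate shift needs depletion across the onset of induction, and a first dose at plating is too late, even with rapid degradation.

Add 0.5 µM ACBI1 to the TeSR-E8 24 hours before induction, keep it in at plating, and renew it daily until day 9. Handle vehicle wells identically. Expect PAX3 and MSX1 to rise, and about one cell in ten to be NGFR-positive and negative for both SOX2 and PAX6 by day 6. Judge BRG1's role from this repeat.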